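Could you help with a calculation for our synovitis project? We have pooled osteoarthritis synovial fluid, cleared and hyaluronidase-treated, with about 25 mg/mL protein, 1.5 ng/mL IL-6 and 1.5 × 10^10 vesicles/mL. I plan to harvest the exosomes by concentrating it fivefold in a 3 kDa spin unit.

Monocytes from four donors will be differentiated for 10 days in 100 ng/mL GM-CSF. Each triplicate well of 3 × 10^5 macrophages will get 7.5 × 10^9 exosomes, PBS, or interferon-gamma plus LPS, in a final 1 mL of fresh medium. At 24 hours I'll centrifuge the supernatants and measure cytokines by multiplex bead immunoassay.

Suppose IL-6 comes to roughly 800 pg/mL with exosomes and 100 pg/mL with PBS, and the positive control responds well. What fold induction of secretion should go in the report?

Before dividing 800 by 100, consider what the exosome wells receive that the PBS wells do not. A 3 kDa membrane retains IL-6, at roughly 21 to 26 kDa, along with albumin and nearly every other protein. Your preparation is therefore concentrated synovial fluid, with the same ratio of IL-6 to vesicles as before.

Fivefold concentration gives 7.5 × 10^10 vesicles/mL and 7.5 ng/mL IL-6. Each dose is 100 µL, which delivers 750 pg of IL-6 into 1 mL. Centrifuging the supernatant will not remove it, and the assay cannot distinguish it from newly secreted IL-6. Adding the 100 pg/mL baseline predicts about 850 pg/mL with no stimulation at all, essentially what you would be seeing. Filter losses or uptake by cells could hide some secretion, but most of the input would have to vanish to leave a large induction.

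Each well also receives about 12.5 mg of synovial protein, including other mediators. That could affect both the macrophages and assay recovery, so even a real response could not be assigned to exosomes.

You should not report eightfold induction, or any fold induction, from these numbers. Report that the IL-6 measured is consistent with carryover and that induced secretion has not been shown. Separate the vesicles from soluble protein by size-exclusion chromatography, then include the preparation incubated without cells and a vesicle-depleted fraction on cells. Macrophage IL6 mRNA would provide an independent check of induction.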